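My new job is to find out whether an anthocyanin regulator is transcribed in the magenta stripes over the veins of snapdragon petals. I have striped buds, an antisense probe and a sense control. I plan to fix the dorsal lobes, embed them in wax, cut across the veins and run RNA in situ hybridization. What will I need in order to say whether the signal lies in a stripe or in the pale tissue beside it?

Above all, I must look at the sections while they are still in wax and photograph any magenta. My instinct says that a water-soluble pigment will be long gone by then. But in snapdragon it can still show in wax sections, only to disappear during dewaxing and the in situ procedure. A picture of the fresh lobe gives me a curved surface, whereas a picture in wax gives me the cells I will probe.

So I'll cut sections that include both stripe and pale tissue, name each image by slide and section, and find those sections again when the signal has developed.

Is this sure to work? No. The evidence that colour persists and is then lost is slim, and weak stripe margins might already have washed out, so I can't call a clear cell unpigmented in life. What I can count on is keeping a record of whatever colour is there, for the price of one imaging session. I'm booking the microscope for the gap between sectioning and dewaxing.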